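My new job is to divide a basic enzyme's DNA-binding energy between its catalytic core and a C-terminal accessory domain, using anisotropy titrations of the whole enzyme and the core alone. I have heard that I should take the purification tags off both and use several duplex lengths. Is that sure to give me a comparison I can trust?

Yes, it gives me the cost of deleting the domain on each duplex, free of any tag effect. Matching tags cannot promise that. In one known enzyme, the same N-terminal tag penalises the truncation alone, by roughly 1 kcal/mol on short DNA, and subtraction would credit that energy to the missing domain. Without tags, that truncation loses out only on longer DNA.

So I need both proteins untagged, identically purified and clear of nucleic acid. I will titrate them against 1 nM labelled 20, 40 and 60 bp duplexes and calculate, for each:

ΔΔG = RT ln[Kd(core)/Kd(whole)]

RT is about 0.59 kcal/mol at 25 °C.

I am not guaranteed a single number. If ΔΔG grows with length, extra contacts are one possibility, but so are sequence and distance to the dye. Any later cell work will need each terminus tagged in turn.

I will make the untagged pair and report three deletion energies, each beside its duplex length.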